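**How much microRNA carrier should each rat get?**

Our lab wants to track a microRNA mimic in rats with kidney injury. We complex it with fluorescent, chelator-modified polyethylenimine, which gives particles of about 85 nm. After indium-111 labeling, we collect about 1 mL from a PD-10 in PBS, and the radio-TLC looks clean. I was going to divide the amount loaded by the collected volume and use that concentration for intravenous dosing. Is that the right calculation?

**Best answer:** That calculation assumes everything came off the column, still at its original size. Electrostatic RNA complexes can gather into micron-scale clumps during desalting into PBS, even with clean TLC. Those could stop in the lungs and distort your kidney measurements.

Send the pooled fractions through a sterile 0.22 µm PVDF membrane first. Then count an aliquot and determine its particle concentration from a fluorescence dilution series of the same complexes. Each rat's volume equals the particle dose per kilogram times its weight in kilograms, divided by this measured concentration. Make sure it fits your approved volume and contains enough indium to image. Prepare extra, since the membrane may take about a fifth.

That estimate comes from related siRNA particles, and better biodistribution is expected rather than proven. Do a dummy run with ordinary indium, checking recovery and DLS after each stage. The labeled particles must stay well below the pore size, and the filtrate should give one peak with a PDI below roughly 0.3. Also confirm on agarose that the mimic runs free only after heparin treatment.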